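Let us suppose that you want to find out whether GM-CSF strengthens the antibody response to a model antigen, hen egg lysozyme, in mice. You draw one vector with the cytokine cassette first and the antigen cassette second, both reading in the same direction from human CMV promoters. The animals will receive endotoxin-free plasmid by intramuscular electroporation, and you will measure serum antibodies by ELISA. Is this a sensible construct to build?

Some of you will want to change a promoter, so let us recall when this arrangement causes trouble. Put it in an adenovirus, grow that virus, and the gene between the promoters can vanish. This is known for ChAd63 in HEK293 cells, where even substituting simian CMV for one copy can leave almost none of the upstream gene after three passages. For a viral stock, you would consider separate vectors and check the viral DNA before dosing.

Now look at what is in our syringe. It is plasmid, and all of its amplification takes place in E. coli, where duplicate human CMV promoters propagate stably. There is no virus growth anywhere between the cloning bench and the mouse. Whatever drives the loss during viral passage, this experiment never includes that step.

So the ordinary design is the sensible one. Keep both CMV promoters, do your routine identity and purity checks on the DNA, and immunise alongside an antigen-only control.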